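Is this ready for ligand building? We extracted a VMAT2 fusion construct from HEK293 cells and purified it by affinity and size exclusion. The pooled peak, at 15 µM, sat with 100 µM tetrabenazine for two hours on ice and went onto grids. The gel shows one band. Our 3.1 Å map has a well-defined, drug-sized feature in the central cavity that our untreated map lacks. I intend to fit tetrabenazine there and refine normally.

Yes, go ahead. Occupancy becomes doubtful when an inhibitor is supplied only during extraction and the protein then travels through drug-free columns. Even a nearly irreversible, gradient-stimulated binder can be missing after that treatment, although it may bind the purified protein without a gradient. A size shift in such preparations can also mislead, since it may come from a host complex and proves neither binding nor an oligomer.

Your tetrabenazine went into already purified protein, in more than sixfold excess, and nothing afterward removed it. You also report no unexplained large species or extra bands, so there is no reason to change the preparation.

Generate restraints for the appropriate stereoisomer, fit the molecule, and refine it with the surrounding side chains. Inspect clashes, contacts and local resolution, and confirm that the feature appears in both half maps.

Labs have had mixed results with ligand loading, so it always deserves a check in one's own sample. Your untreated map provides that check. Show it beside the treated one at comparable resolution and contour.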